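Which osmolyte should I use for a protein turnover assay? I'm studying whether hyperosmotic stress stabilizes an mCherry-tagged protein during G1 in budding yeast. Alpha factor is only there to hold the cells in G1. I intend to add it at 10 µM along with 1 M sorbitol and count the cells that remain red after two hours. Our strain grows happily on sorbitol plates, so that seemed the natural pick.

Go with 0.75 M KCl. Even when alpha factor is just your arrest tool, combining it with molar sorbitol can leave roughly a third of the cells dead, compared with a few percent or so in KCl. Growth on plates won't reveal this. Since dead cells can emit red light of their own, you could mistake them for stabilized protein. Strains and timing may matter, so test your exact combination with 0.01% methylene blue and report the share that stains. Measure turnover only in cells whose viability you established independently of mCherry.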